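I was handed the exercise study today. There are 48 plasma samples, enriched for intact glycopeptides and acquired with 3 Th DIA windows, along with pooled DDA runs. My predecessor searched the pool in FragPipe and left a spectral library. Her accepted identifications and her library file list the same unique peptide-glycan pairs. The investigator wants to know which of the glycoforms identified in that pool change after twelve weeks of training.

A hasty verdict would wrongly write off this library as incomplete and send me into a needless reanalysis. I know where that worry comes from. In FragPipe 22.0, the default glyco-N-DIA export leaves behind any glycan without a UniMod identifier, sometimes costing close to half of what was found. More DDA would not cure that. For depth in that case, I would search the DIA scans themselves in Byonic, taking precursors from MS1.

But that fault shows up as pairs present in the identifications and missing from the library. My two lists match, so pairs exported divided by pairs identified equals one, for every composition. Whatever version or settings she used, nothing was dropped. The question also concerns exactly those glycoforms.

I will quantify all 48 files against her library at a 1% false discovery rate, normalize, and run paired comparisons with multiple-testing correction. As always, I will look at Y ions and monoisotopic peaks for the leading changes before sending the investigator the table.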